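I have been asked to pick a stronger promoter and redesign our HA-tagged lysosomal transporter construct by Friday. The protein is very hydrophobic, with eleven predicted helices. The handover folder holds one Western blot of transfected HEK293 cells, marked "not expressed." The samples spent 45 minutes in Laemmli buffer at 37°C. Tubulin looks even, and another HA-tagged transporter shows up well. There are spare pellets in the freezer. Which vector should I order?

A new vector only makes sense if expression really is the problem, and this blot cannot tell me that. Although 37°C is the usual gentle treatment, it can still erase the band of a very hydrophobic protein. Tubulin reports on loading, and the other transporter shows that the antibody works. Neither tells me how our protein tolerates warmth. I will relabel it "expression unconfirmed" and hold the order until I have tried room temperature.

The leftover lysate is no use, because any aggregation may be irreversible. I need to start from a spare pellet.

1. I will digest the washed pellet with DNase I before any SDS goes in, or the unheated lysate will be too viscous to load.
2. I will add an equal volume of room-temperature 2× Laemmli buffer, for a final 2% SDS and 5% β-mercaptoethanol.
3. I will divide it immediately, leaving half on the bench and half at 37°C for about 45 minutes. If there is only enough for one lane, it stays on the bench.
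4. I will run equal amounts in adjacent lanes, include untagged cells treated both ways, and take a long exposure. Whichever treatment gives the clearest specific band becomes our protocol for this protein.

I should look below the predicted mass too, since membrane proteins can run about 20–25% small without being degraded. If I see a band at double the mass, I will heat a separate aliquot to 80–85°C. Losing that band while keeping the monomer would support a dimer.

The evidence for this rescue is thin, and aggregation is only the likely explanation, so I will promise nothing. A specific band could make the redesign unnecessary. If both lanes are blank, I will turn to immunofluorescence, other extraction or transfer conditions, and construct and transcript checks, and let those guide the order.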